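**Benchmarking under inherited conditions**

An enzymologist might reasonably expect relatives of T7 RNA polymerase to work well in T7's mildly alkaline buffer. Some, however, make RNA best within a narrow acidic range. Screened in the standard buffer, they appear feeble and may never be tested again.

Designers of DNA-based sensors face a related trap. A strand that signals its target at one temperature may give nothing at another while still binding, probably because its unbound shape has changed. In either field, a fixed condition can pass for a flaw in the candidate.

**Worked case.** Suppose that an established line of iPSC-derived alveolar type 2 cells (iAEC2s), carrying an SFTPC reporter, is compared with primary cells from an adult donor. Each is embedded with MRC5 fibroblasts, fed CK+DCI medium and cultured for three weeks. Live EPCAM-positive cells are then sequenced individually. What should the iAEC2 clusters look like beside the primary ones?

The design imposes one population's requirements on another, which tends to make the second look deficient. The primary cells occupy T7's position, since the protocol was built for them, and the iAEC2s are the untested relative.

Their response is a specific biological fact, so far shown in one line. MRC5 cells lower SFTPC and NKX2-1 within seven days, and a subset becomes transitional, expressing KRT17 without KRT5. Expect such a cluster and a weakened correlation, both easily blamed on stem cell origin.

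No broad scan of settings is needed, because suitable conditions are already known. Use feeder-free iAEC2s as the benchmark, plated at 400 cells/µL about seven days before capture. Start the primary cocultures about 21 days before capture, so that confluence matches. Sort without gating on the reporter, which would conceal any remaining drift.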